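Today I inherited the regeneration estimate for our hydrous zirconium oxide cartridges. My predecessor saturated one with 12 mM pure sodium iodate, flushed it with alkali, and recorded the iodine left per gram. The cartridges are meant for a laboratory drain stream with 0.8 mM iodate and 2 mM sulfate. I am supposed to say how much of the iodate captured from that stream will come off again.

Above all, I must load fresh sorbent with the drain stream itself, at its usual pH. The recorded residue belongs to concentrated, competitor-free loading. It largely disappears with weaker feeds containing sulfate, possibly because sulfate also occupies the sites that would trap iodate. Our total uptake may be no bigger than that residue, so subtracting it could predict almost no return from a cartridge that strips cleanly.

I will collect fractions until the outlet settles at the inlet concentration. Bound iodate is the sum of inlet minus outlet concentration times fraction volume, including any negative terms. Then I will rinse briefly, elute with 0.1 M NaOH until almost nothing emerges, and divide released by bound. An iodine assay of the solid will check any deficit.

Between cycles I will rinse and run 0.1 M HCl until the pH is the same at both ends. I want several cycles, with the first listed apart because it may run low. My provisional answer is modest capacity with almost full recovery.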